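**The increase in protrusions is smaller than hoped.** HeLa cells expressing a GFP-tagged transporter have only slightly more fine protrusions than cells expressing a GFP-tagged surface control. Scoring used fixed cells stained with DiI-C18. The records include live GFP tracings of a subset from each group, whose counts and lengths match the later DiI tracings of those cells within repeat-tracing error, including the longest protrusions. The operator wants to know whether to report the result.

**Possible cause.** An effect can look too small when a membrane protein induces very thin tubules that DiI fails to fill, or when fixation shortens or destroys them. Either loss can weigh most heavily on the overexpressing group. In that event, tracings from fixed, stained cells show fewer or shorter protrusions than the protein's tag showed in life.

**Assessment.** Here the live GFP and fixed DiI tracings agree in both groups. That comparison spans both fixation and staining, and it includes the long protrusions whose tips are most easily missed. Neither step is causing a detectable loss under these conditions. The control also carries its tag in the surface membrane, so it provides a suitable reference.

**Action.** Keep the DiI measurements and finish the usual analysis. Apply the same preset length cutoff to both groups, summarize counts and lengths for each independent transfection, and report the difference with its confidence interval. There is no reason to change dyes or repeat the whole experiment live. Report the modest effect as measured.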